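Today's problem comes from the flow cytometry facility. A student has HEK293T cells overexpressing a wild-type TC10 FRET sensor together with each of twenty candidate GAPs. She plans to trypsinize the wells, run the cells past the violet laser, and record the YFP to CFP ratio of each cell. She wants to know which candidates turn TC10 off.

Her harvest would turn it off first. Trypsinization alone takes this sensor from nearly fully active to baseline, so a real GAP has nothing left to lower, however many cells she counts. She should image the ratio in attached cells, confirming that sensor alone reads near an active mutant and that p50RhoGAP pulls it toward an inactive mutant. Save the cytometer for GEFs, where a low start helps you see a rise. The evidence here covers one sensor in one cell line, so compare attached and detached cells in your own system.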